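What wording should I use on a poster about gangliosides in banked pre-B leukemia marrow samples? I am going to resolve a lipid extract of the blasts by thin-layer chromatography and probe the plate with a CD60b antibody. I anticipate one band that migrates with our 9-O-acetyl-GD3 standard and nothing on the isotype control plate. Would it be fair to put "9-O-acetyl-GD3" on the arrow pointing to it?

Yes, that would be a fair label. More guarded wording is needed for flow cytometry or stained marrow sections, because these antibodies also recognize proteins on blots of pre-B leukemia cells, and proteins may add to cell staining. Your sample is a lipid extract resolved on a plate, which leaves those proteins out. Detecting the ganglioside among separated lipids is an appropriate use of the antibody.

Run the extract and standard in neighboring lanes, then dry, coat and block the plate as usual. Apply the primary and secondary antibodies, washing after each, and develop the isotype plate for the same length of time. Take most care to avoid alkali during both preparation and chromatography, since it removes O-acetyl groups and could erase your band. Keep the standard lane and the origin visible in the cropped image so that readers can see the match.

With the matching band and clean control you anticipate, label the arrow "9-O-acetyl-GD3" and state that the ganglioside was detected in the blasts by thin-layer immuno-overlay.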